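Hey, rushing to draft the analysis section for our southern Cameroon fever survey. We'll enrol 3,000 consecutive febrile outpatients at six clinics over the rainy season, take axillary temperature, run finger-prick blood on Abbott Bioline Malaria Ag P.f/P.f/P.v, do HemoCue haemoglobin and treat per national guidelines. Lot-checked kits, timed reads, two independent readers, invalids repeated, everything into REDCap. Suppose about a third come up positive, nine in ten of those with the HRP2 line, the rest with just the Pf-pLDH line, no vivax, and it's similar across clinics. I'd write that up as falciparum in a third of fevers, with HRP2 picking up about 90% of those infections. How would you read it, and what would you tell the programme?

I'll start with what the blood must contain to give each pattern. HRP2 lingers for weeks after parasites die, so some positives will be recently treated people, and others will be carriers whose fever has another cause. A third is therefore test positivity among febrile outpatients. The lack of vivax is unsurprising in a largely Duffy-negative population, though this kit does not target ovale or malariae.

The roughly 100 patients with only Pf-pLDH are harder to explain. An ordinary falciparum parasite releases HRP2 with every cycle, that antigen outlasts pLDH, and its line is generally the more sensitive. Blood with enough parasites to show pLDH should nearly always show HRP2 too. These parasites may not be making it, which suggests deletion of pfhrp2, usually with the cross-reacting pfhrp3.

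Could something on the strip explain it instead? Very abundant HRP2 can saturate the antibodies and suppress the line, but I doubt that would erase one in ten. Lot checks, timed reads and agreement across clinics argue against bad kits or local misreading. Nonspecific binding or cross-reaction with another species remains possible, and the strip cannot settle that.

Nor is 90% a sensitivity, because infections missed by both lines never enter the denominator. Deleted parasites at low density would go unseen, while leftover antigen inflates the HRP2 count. More basically, do those 100 patients belong in a falciparum denominator at all? P. malariae and P. ovale both circulate in southern Cameroon, so I should ask what their blood would show. Neither makes HRP2, and both make an LDH resembling the falciparum enzyme. If the antibody recognises it, they would give Pf-pLDH alone, at every clinic and with both readers agreeing. A few percent of your 3,000 patients could supply the whole group. Evidence on this cross-reaction is mixed, so it needs checking locally, but ignoring it risks inflating falciparum, raising a false deletion alarm and leaving ovale relapses unprevented.

I would report about 30% as falciparum test-positive and about 3% as malaria positive, species unresolved, and drop the 90% claim. Collect dried blood spots before treatment for four-species PCR, investigating deletions only in confirmed falciparum. Tell the programme to treat all positives promptly, covering possible falciparum, and await the species results before judging HRP2 tests.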